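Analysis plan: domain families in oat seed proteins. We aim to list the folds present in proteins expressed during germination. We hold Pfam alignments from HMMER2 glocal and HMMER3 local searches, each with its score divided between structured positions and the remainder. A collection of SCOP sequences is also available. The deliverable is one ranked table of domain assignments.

Thresholds will be set independently for the two programs before any oat hit is accepted. A common threshold would admit a greater proportion of HMMER3's wrong-superfamily hits, which tend to have smaller fold-critical E-values than HMMER2's.

We will process the SCOP sequences exactly as we did the oat proteins. A hit will be negative if its model is not among those mapped to the query's superfamily. Each program's threshold will be the first percentile of its own negatives' fold-critical E-values. We anticipate that HMMER3 will need a value 100 to 1,000 times lower. Support for that range is narrow, so reserved superfamilies will be used to verify error rates and sensitivity.

Before filtering, oat hits to the same model will be paired where they overlap by at least 90%. Ranking will use the two-program mean of (1 − FPR) × model coverage, with zero for an absent hit. Here FPR is the proportion of that program's reported negatives scoring at least as well. We will tabulate negative counts alongside it and will not present it as the error rate of the final table.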